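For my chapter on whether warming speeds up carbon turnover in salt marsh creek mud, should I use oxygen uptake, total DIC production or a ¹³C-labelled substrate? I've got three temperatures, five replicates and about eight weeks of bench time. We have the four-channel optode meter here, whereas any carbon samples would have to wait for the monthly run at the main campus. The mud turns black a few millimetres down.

Use total DIC production. Mud that blackens within millimetres is probably dominated by sulphate reduction, and oxygen uptake captures that only insofar as the sulphide is reoxidised. Warming can change that fraction, biasing your temperature response. A ¹³C substrate is better only if you want the fate of a particular compound.

I'd hold fifteen intact cores in aerated site water at their assigned temperatures, allow a week to settle, then measure fluxes weekly for four weeks. Seal and stir them in the dark, alongside water-only blanks, and take four DIC samples over roughly three to six hours. Record oxygen simultaneously, rotating the optodes and staying above about 80% saturation. That gives you immediate results and a fallback.

Filter the DIC samples into gas-tight vials without headspace, preserve with mercuric chloride and refrigerate, and they will easily outlast the wait. Get a pilot into the earliest monthly run to check that the rise is measurable against the seawater background, and book space for roughly 300 samples.

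If the rise is too small, use sealed anoxic jars of mud and follow porewater DIC over one to two weeks. If the mud is shelly, measure calcium too, since dissolving carbonate also releases DIC.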